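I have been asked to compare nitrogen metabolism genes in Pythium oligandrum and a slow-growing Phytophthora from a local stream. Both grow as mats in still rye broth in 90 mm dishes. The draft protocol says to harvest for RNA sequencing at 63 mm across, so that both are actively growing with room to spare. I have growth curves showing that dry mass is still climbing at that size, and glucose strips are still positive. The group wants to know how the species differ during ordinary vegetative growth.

Above all, I need to measure the free amino acids left in the spent broth and let that set each harvest. Coverage is (colony diameter / dish diameter)², so 63 mm means 49%. That is probably too late, since half the amino acids can be gone at 20%. My existing checks could miss this. Mass keeps rising after amino acids run out, and glucose does not show that nitrogen remains. Nor would equal depletion cancel out, because one species may turn to nitrate while the other barely responds.

1. I will use one broth batch at a fixed depth of about 3 mm and save some uninoculated as a reference.
2. I will pilot each species from about 10% to 80% coverage. The Pythium needs frequent sampling, as it could pass the useful stage within a day.
3. I will filter out hyphae, precipitate protein, and measure amino acids and ammonium on an analyzer. Ninhydrin with a glycine standard is my cheaper fallback, though it counts ammonium too. The fraction remaining is spent concentration divided by reference concentration.
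4. Starting from 20% coverage, about 40 mm here, I will choose a size for each species that leaves about half or more. If tissue is short, I will pool small mats.
5. I will freeze and assay broth from every harvested dish, because inoculum vigor shifts the timing.
6. Before sequencing, I will drop dishes outside a preset window. Keeping those with 40–70% remaining seems reasonable, but is untested.
7. I will confirm that residual concentrations are similar between species and report them. High nitrate reductase expression is an extra warning for the Phytophthora only.

I cannot assume that half-depleted mats are unaffected, so an earlier harvest would be a useful check. I will also note any sporulation and recalibrate if the broth or depth changes.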